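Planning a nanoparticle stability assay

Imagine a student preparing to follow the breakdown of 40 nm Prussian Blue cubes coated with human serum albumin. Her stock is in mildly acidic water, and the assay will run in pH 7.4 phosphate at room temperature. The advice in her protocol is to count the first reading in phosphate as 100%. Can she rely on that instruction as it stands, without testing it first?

Yes. For following degradation after mixing, this reference works with exactly her particles and buffer, and she needs no preliminary test.

Two things happen when such particles enter pH 7.4 phosphate. Within seconds, the absorption maximum moves from about 710 to 685 nm and loses about a fifth of its height. The cause is a reversible acid-base equilibrium with a midpoint near pH 6.7. Then, over hours, decomposition produces a separate decline. Particles coated at 3–7 mg/mL albumin can be expected to lose about a sixth of their remaining absorbance in a day. Measured against stock diluted in water, the two effects together would look like a loss of about a third.

The procedure is as follows.

1. Set the spectrophotometer to 690 nm and blank it with the assay buffer before adding any particles.
2. Dilute the stock into that buffer, mix, and read immediately. This value is A(0). The fast change takes only seconds, while slow breakdown has barely begun.
3. Obtain a separate A(0) for every sample and buffer. Do not estimate it by taking 20% off a water reading.
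4. Keep the pH steady during incubation, because a drifting pH changes absorbance by itself.
5. At each chosen time, read A(t) at the same wavelength.
6. Calculate percent remaining as 100 × A(t) / A(0). If A(0) were 0.72 and A(t) were 0.60, about 83% would remain.

The result covers only the period after mixing. It does not show that the first seconds are entirely free of loss, since complete recovery on acidifying a phosphate sample is unproven. A move to serum, another coating or 37 °C would also call for a fresh look at the size and reversibility of the step. Her present question involves neither issue, so she should follow the protocol and take the immediate phosphate reading as 100%.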